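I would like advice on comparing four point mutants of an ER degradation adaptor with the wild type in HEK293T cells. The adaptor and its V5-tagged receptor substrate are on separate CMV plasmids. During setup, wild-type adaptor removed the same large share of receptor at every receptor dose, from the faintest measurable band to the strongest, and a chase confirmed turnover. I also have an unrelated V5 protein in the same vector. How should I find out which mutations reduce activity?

A CMV-driven substrate causes trouble when it exceeds what the cell's own degradation machinery can handle. The warning sign is that a larger share disappears as substrate expression is lowered, and the remedy is a weaker promoter. Your receptor loses the same large share across its measurable range, so that masking is absent. Keep your plasmids and run a standard comparison.

1. Pick a receptor dose within the range you covered, at which the residual band is still easy to quantify. Use it throughout.

2. Transfect it with empty vector, wild-type adaptor or each mutant. Use the adaptor dose from your setup and keep total DNA equal. Run matching wells with your unrelated V5 protein.

3. Harvest everything at the same time, load equal amounts of lysate, and measure bands within the linear range of detection.

4. For each adaptor, divide receptor signal by receptor signal with empty vector. Divide the result by the corresponding ratio for the unrelated protein. This is the fraction remaining, and a value near one means that the adaptor had little effect.

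5. Blot for the adaptors too. A mutant that accumulates poorly may look inactive simply because it is scarce, so match its protein level to wild type before interpreting it.

6. Repeat with at least three independent transfections, and compare each mutant with the wild type from the same day. Show the individual values and their spread.

7. Follow apparent defects with a chase to establish that the extra receptor reflects slower turnover.

A normally expressed mutant that consistently leaves more receptor and slows its decay can be read as impaired. If you then want to know whether it has lost binding or fails at a later step, use the same CMV constructs for co-immunoprecipitation.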